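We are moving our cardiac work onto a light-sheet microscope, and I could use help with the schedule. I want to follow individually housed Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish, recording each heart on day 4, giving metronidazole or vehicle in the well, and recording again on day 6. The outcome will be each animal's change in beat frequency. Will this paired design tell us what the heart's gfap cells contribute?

Replace the dose in the well with a caudal vein injection, and screen each animal afterward. Pairing removes baseline differences between fish, but a bathed fish loses gfap cells from its central nervous system and heart over the same interval, so the two effects remain mixed.

Injection in this line depletes the cardiac population and speeds the beat, with no visible retinal depletion. Only limited reporter measurements back the retinal finding, and prior selection of larvae may have flattered it.

After the baseline recording, inject 10 mM metronidazole that has been protected from light, or DMSO for controls. Collect heart and retinal mCherry stacks at fixed settings in both sessions. Analyze only treated fish whose cardiac intensity drops while retinal intensity tracks the controls.

Add a separate cohort on the same recording schedule, with the cardiac gfap cells laser-ablated on day 5 and gfap-negative heart sites targeted in its controls. Expect a similar acceleration, and report that shared increase over the respective controls as the effect of losing the cardiac cells.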